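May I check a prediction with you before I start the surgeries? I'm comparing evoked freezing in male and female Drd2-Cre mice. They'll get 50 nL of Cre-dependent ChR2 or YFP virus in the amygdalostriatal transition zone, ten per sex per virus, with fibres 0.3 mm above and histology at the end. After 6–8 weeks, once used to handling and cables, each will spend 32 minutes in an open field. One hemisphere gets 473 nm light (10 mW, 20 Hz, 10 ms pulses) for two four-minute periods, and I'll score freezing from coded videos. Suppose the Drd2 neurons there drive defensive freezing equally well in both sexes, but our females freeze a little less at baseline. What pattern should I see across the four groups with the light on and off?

Let's draw four lines across the off and on periods, one for each sex and virus. Under your assumption, sex sets the starting height, and light adds a step wherever ChR2 is present. We then ask what else could produce that step.

Drd2 neurons in the neighbouring striatum belong to the indirect pathway, so stimulation might impair movement and look like freezing on video. To account for the result, it would have to stop nearly all movement apart from breathing. We have only 50 nL of virus and light in one hemisphere, well away from most of the dorsal striatum. Broad motor arrest is more characteristic of bilateral stimulation, while unilateral spillover would tend to cause turning or slowing, which strict scoring excludes. Histology will check the spread. Immobility alone cannot prove a defensive state, but we have assumed that function, and motor impairment is unlikely to change the pattern.

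We might also worry about heating or visible flashes. Pulses of 10 ms at 20 Hz give a 20% duty cycle, so 10 mW averages 2 mW. That should warm the target by roughly a degree at most, probably less, which is unlikely to produce sustained freezing. The YFP mice receive the same light and will reveal any such contribution.

So, before the light, we expect low freezing in all four groups, with ChR2 and YFP alike within each sex and females slightly lower. During both light periods, ChR2 males and females should rise by similar amounts, then fall back towards baseline afterwards, while YFP mice show no light-linked rise. Females may remain slightly lower in absolute freezing despite an equal response. We should therefore see a virus-by-light interaction, perhaps a small overall sex difference that ten per group may not resolve, and no appreciable sex-by-virus-by-light interaction.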